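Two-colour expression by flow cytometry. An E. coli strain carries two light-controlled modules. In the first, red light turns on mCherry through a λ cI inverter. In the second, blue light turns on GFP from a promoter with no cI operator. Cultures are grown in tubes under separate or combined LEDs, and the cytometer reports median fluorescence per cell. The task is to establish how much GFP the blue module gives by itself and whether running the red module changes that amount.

A hasty analysis would take the blue-only tube as the undisturbed baseline and conclude, if adding red raised GFP, that red stimulates the blue sensor. Yet the blue-only cells are the ones rich in cI, because an inverter keeps its output off by making repressor. High cI can depress a circuit with no designed cI target, which is the reverse of the pattern expected from mCherry burden.

Begin by labelling every tube with its expected cI level: high without red and low with red. Hold blue at a moderate intensity, since strong blue may also trigger the red sensor. Subtract the autofluorescence of reporter-free cells, then calculate R = GFP with red / GFP without red. Values above one suggest repressor-associated suppression, and values below one suggest burden. Values near one may reflect independence or cancellation.

Next, repeat with the same red sensor lacking the inverter. If GFP no longer depends on red, the inverter is implicated. This control responds to light in reverse and may express several times less, so it does not match burden. Evidence for the suppression is limited, so measure it in each new pairing.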